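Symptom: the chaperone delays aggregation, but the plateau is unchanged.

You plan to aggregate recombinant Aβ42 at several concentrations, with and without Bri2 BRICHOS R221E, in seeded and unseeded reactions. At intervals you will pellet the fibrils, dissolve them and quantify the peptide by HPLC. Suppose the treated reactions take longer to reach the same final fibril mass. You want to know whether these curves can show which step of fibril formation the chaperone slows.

Diagnosis: they can, through ordinary kinetic analysis. A delay with an unchanged plateau means that the same amount of peptide is converted more slowly.

BRICHOS R221E does complicate a neighbouring experiment. In single-vesicle calcium assays, it suppresses the most strongly permeabilising Aβ42 oligomers after they form, so a missing signal cannot reveal which pathway made them. Your measurement, however, is the mass of peptide in a pellet. It does not depend on membrane activity, and you are assigning no oligomer to a source.

Action: normalise each curve to its plateau and fit the untreated concentration series globally, including primary nucleation, elongation and secondary nucleation on fibril surfaces. Then fit the treated curves, letting one rate constant change at a time. Use heavily seeded reactions to constrain elongation, since growth from the added ends dominates their initial slope. Compare the residuals across the alternative fits. With this chaperone and peptide, expect inhibition of secondary nucleation.

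Report the step that best explains the curves, together with its fitted change in rate.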